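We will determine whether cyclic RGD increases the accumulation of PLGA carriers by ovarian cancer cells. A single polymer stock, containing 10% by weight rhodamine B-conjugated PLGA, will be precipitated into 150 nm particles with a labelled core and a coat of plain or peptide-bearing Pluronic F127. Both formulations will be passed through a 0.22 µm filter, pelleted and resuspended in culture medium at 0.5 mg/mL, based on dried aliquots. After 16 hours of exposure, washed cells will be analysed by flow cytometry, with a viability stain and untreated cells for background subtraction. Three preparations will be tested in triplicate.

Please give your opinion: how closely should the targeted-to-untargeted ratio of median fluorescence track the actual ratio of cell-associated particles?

If I imagine this ratio coming out wrong despite good controls, I first suspect unequal brightness per particle, which neither untreated cells nor a viability stain would reveal. But both formulations use one polymer stock, with the dye covalently attached in the core, largely out of the peptide's reach. Filtration and pelleting remove particles without changing the dye content of the rest, and dosing by dried mass corrects for those losses. A false twofold result would need a twofold brightness difference, for which I see no likely cause.

Next I wonder about unequal aggregation after pelleting. That could change delivery to the cells, but their fluorescence would still report the material they really carried. Pluronic coats also make severe aggregation unlikely.

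Could dye escape? PLGA hydrolysis over 16 hours should be slight and similar for both, while pelleting removes most free dye.

I therefore expect the background-subtracted ratio of medians in live single cells to track the ratio of cell-associated particles closely, to within roughly 10–20%, provided signals are well above background and on scale. That includes surface-bound as well as internalised particles. Reading both suspensions at equal mass would cheaply confirm matched brightness.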